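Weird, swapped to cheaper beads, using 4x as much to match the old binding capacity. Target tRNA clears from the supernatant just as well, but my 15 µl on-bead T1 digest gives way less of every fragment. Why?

Probably 15 µl is now too little for the pellet, since matching capacity gave you much more bead volume and surface. That can cost much of the signal even when capture is complete.

1. The extra beads may hinder digestion or adsorb T1 or fragments. Try fewer first, since clearing the target may not need all four times. Test a half and a quarter, reducing the probe so rated capacity stays at about 1.25 times its amount, and keep the smallest pellet giving near-maximal fragment signal. Triple the enzyme if cleavage is still incomplete.
2. Trapped wash dilutes the digest and hinders recovery. Spin and remove the last liquid. If you need the full pellet, digest in about 60 µl at the same T1 concentration with shaking, then concentrate.

To check, rinse a spent pellet with warm ammonium acetate, then redigest it. Fragments in the rinse mean retention, while more after fresh T1 means incomplete digestion.

Failing that, elute the tRNA in water at 75 °C for three minutes and digest off the beads, which also exposes the stretch the probe protects.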